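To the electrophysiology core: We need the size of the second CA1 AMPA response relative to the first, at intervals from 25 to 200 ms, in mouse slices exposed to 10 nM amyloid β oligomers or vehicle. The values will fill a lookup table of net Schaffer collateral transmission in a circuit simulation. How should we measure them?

Reply: Your quantity combines transmitter output with receptor responsiveness, and a combined measure causes trouble when it is credited to just one contributor. With amyloid, receptors desensitized beforehand might conceal a rise in release. The idea is unreplicated and labs' desensitization results are mixed, so anyone making a claim about release should check it by imaging.

Your table, though, describes net transmission. If desensitization alters the second response, that is part of what the CA1 cell receives, and it belongs in your numbers. The entry is the same whichever side of the synapse produces it.

We recommend ordinary paired-pulse field recordings in standard solution. Stimulate below population spike threshold at 25, 50, 100 and 200 ms intervals, before and 30 minutes after oligomers or vehicle. For each interval, enter the mean second slope divided by the mean first slope.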